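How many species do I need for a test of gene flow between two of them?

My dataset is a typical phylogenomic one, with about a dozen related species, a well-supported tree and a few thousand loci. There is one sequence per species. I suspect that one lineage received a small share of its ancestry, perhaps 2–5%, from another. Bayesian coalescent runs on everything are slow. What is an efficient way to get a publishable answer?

The usual shortcut is to keep the donor, the recipient and one sister species, but its verdict may not survive a larger analysis. With single sequences, a decisive result for a few percent can depend on both the species included and the other gene flow modelled. Agreement from other triplets or summary tests is no protection, and simulations under the reduced model cannot reveal what it leaves out.

In bpp, I would work in this order.

First, queue the complete species set on your fixed tree, because it may take days. Time a pilot, and divide the loci randomly into two halves, giving cheaper runs that replicate each other.

Second, find the large events elsewhere. Consider ancestral branches and sister pairs, remembering that triplet summary tests miss exchange between sisters. Try each candidate in both directions, setting `thetamodel = linked-msci` so population size stays constant across it. When an introgression time sticks at a split, move the event to the adjoining branch, then try both positions together.

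Third, use the waiting time to run several triplets with different third species, plus roughly five-species sets that contain the participants in those large events.

Fourth, analyze the intermediate and complete sets twice, once including the large events and once omitting them.

Fifth, score each direction using B ≈ Prior(φ<ε)/Posterior(φ<ε), where φ is the introgression probability and has a uniform prior. Take ε=0.01 and recheck at 0.001. Above 100 means support, and 0.01 or less means rejection.

Finally, list φ, its interval and B by species set, model and half. Publish a positive claim only if support holds throughout, including with every species. Otherwise call it unresolved, since even the complete run may be wrong. Examine the donor's and recipient's θ intervals, and seek phased data and extra individuals, especially of the recipient, although that remedy is untested.

How often verdicts change is poorly known, and your table checks it for your own data.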